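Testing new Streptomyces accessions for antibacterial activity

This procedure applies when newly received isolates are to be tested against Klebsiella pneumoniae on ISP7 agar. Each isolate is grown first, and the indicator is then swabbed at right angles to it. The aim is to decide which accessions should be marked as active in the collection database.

1. Grow each producer as a central line on square ISP7 plates for 7 days at 28°C. Include a matching plate with an inactive isolate to show uninhibited indicator growth.

2. Grow the indicator overnight on LB agar at 37°C. Suspend several similar colonies in LB broth to OD625 0.08–0.13, so that inocula are comparable.

3. Swab perpendicular streaks 2 cm apart to keep them distinct, and incubate overnight at 37°C.

4. Compare each streak with the control over its full length. This step matters most, because on ISP7 K. pneumoniae grows close to some Streptomyces yet is partly or completely inhibited farther away. Edge gaps alone miss those producers.

5. Log each zone's start, end and completeness, since a width alone omits its position.

6. Repeat ambiguous tests with the control, swabbing replicates in both directions. Real inhibition recurs at the same distance while controls grow evenly. Otherwise, correct the inoculation or plates and retest.

7. Mark the accession active for inhibition anywhere along the streak, even with no gap beside the producer.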